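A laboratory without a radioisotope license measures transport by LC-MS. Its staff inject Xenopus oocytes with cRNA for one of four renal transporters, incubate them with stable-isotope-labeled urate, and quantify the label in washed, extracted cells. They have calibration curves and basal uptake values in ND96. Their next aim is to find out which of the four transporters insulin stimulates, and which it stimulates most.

**1. Most people would first add insulin to the existing ND96 assay. Why might that mislead?**

The assay depends on the oocyte's endogenous insulin receptor, and just 2 mM external K⁺ can mask a severalfold response. More replicates or a better detector may simply reproduce the false negative.

**2. How should the incubations change?**

Substitute NaCl for the KCl, mole for mole. After expression in ND96, use this K⁺-free solution for both insulin pretreatment and uptake, starting with 30 and 60 minutes at 25°C. Test 50 nM to 1 μM insulin and verify linear uptake. Keep an ND96 arm, and give each buffer untreated and water-injected groups. Trust a negative only if phospho-Akt rose.

**3. How should the transporters be ranked?**

Subtract the matching background, then calculate both stimulated divided by basal uptake and stimulated minus basal uptake. Omitting K⁺ can raise one baseline more than another, so equal gains can give different ratios. State the buffer with any ranking, since an unphysiological medium shows only what a transporter is capable of doing.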